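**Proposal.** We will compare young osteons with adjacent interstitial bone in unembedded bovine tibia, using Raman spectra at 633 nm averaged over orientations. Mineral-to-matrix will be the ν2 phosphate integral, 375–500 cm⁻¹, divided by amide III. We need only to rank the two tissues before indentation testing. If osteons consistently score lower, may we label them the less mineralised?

**Review.** A fixed window in a composite collects light from every constituent that scatters there, so I considered whether a second contributor could create this difference. One is certainly present. Bone matrix has a shoulder near 393 cm⁻¹, which will inflate both ratios. Quoting a percentage difference would call for fitting four phosphate Gaussians plus an organic one, and discarding the last.

However, the shoulder grows with the amount of matrix, and matrix is your denominator. It therefore adds roughly the same amount to each ratio, which leaves their order intact. Since order is all you need, consistently lower scores would justify the label. Integrate as proposed.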